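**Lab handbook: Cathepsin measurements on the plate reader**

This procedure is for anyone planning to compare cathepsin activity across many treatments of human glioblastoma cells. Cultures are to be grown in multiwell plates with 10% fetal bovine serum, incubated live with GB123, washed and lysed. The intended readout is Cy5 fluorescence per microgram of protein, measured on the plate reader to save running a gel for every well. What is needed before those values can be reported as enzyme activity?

A plate reader adds together every fluorescent species in the well. On gels, these cells show a strong GB123 band near 66 kDa, apparently serum albumin, whose labeling does not require the warhead. Its share of the total signal is unknown, so examine the lysate before trusting a single number.

1. **Label matched wells with GB123 and GB125.** Use your intended concentration, time, serum and washes for both. GB125 has a nonreactive amide in place of the warhead, so it reveals labeling unrelated to enzyme activity.
2. **Include wells given a cathepsin inhibitor before GB123.** Cathepsin labeling disappears in these wells, which identifies the bands you want.
3. **Resolve equal protein from each by SDS-PAGE and scan for Cy5.** The gel separates signals that the reader would merge. Expect the strong 66 kDa band with both probes, because denaturation does not strip it of label.
4. **Score any band that is strong with both probes as background.** This is the key decision. Including such a band inflates activity, and dividing by protein content does not remove it.
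5. **Quantify cathepsins B and L separately on the gel.** They run well below 66 kDa, so GB123 measures them satisfactorily once the proteins are separated.
6. **Use GB119 to lower the background when cathepsin L is the target.** This quenched probe stays dim until reaction releases its quencher. It still gives a weak 66 kDa band, so inspect its lysates on a gel too. It labels little or no cathepsin B in cultured cells, which means that work on that enzyme needs GB123.
7. **Report the measurement that isolates the enzyme.** Wherever the lysate contains the strong shared band, describe plate values only as total fluorescence, and base the treatment comparison on the individual cathepsin bands.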